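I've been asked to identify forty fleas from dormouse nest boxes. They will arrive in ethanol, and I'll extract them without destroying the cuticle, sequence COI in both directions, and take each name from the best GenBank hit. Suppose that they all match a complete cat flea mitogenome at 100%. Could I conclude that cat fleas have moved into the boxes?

The name would reach me second hand, through a single record. A search measures how alike two sequences are, and never tests what the depositor called one of them. A wrong label therefore passes to everything that matches it, and if the true species has no correctly named entry, no rival hit appears.

My fleas could thus be a rodent species whose sequence was filed under cat flea, and I'd be reporting spillover from pets that never occurred. That is only a suspicion for fleas, but it happens in ticks: the 16S region of mitogenome JN248424.2, labelled *Ixodes ricinus*, is identical to that of *I. acuminatus*.

So even a perfect match to a whole mitogenome would earn only a provisional name. I'll list the fleas plausible for dormice here, with synonyms, and see which lack COI records. Then I'll gather several independently identified sequences per species, fill gaps from vouchers, and build a bootstrapped maximum-likelihood tree of just my amplicon. I'll write "cat flea" only if the matching record sits among other cat fleas, and the cuticles and a second marker agree.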